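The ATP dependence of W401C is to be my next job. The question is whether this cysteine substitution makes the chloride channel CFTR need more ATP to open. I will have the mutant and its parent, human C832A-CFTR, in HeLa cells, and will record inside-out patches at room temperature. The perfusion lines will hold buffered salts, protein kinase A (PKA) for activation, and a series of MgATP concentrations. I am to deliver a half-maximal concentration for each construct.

The usual approach is to measure the cysteine mutant and credit what changes to the new cysteine, and its weak point appears when a modifying reagent produces the change. In inside-out HeLa patches, C832A-CFTR responds to such reagents by itself. MTSET doubles or triples its current, and 50 µM MTSES causes a deep, permanent inhibition. Experience varies from one lab to another, so anyone applying them should first measure their own parent's response.

Going through my perfusion lines, though, I find only salts, buffer, kinase and nucleotide. The cysteine here is simply a replacement side chain, and no modifying reagent will touch the patch. A reagent control would tell me nothing about these curves. The ordinary comparison of mutant with parent is the right one, and I will do it this way.

1. I will excise each patch and record without ATP to obtain the leak current for subtraction.
2. I will activate the channels with 75 nM PKA in 1 mM ATP and let the current settle.
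3. I will step through the ATP series, waiting for a steady level each time and going high enough to approach saturation.
4. I will bracket each test concentration with a fixed reference concentration and divide by the mean of the two reference currents, so that rundown does not bend the curve.
5. I will fit each patch with I = Imax × [ATP]/(K + [ATP]), where I is the normalized current, Imax is its maximum and K is the half-maximal concentration.
6. I will alternate mutant and parent across several transfections, then compare their K values with confidence intervals.

If the mutant's K is clearly higher, I will report that W401C lowers apparent ATP sensitivity in this background. I can make up the ATP series and book the rig.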